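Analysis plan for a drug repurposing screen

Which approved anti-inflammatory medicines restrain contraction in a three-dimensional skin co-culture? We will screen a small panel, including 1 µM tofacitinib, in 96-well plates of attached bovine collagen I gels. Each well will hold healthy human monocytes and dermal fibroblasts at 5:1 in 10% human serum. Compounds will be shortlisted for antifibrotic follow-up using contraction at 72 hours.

Every compound will be scored in two separate arms, dosed at 0 or 24 hours, each against vehicle added at that time. Dosing only at plating would miss tofacitinib, which strongly inhibits these gels when given a day later. Dosing only late would miss the TGF-β receptor inhibitor SB-505124, which needs immediate addition. The difference remains unexplained, so we will not predict other drugs' timing.

Positive controls will be 1 µM tofacitinib at 24 hours and 5 µM SB-505124 at plating. We will advance compounds that inhibit on either schedule while preserving viability.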